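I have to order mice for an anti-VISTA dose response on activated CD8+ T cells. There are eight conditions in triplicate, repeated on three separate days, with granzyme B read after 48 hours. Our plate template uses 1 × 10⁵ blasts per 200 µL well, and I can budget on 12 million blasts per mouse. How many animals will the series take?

On the template, 24 wells need 2.4 million cells, so one mouse per run looks ample. But that sum inherits a setting from assays with other purposes. A default that suits cell growth needn't preserve the property under study, and if it doesn't, every replicate repeats the same failure.

The inherited setting here is 0.5 × 10⁶/mL. Mouse CD8+ blasts reseeded below about 3 × 10⁶/mL lose surface VISTA within a day, sometimes within hours. The cause is unknown, but activation alone doesn't explain it, because dense blasts keep it for at least 72 hours. For much of my assay the antibody would have no target, and I could spend three mice on three convincingly flat curves.

I'll budget for 6 × 10⁵ live cells per 200 µL instead. I also need six untreated wells, three to stain at 24 hours and three at the end, since bound test antibody may hide VISTA. Thirty wells come to 18 million cells, which is two mice per run and six for the series.

The threshold is only a starting estimate, so I'll first use one additional mouse to try 0.5, 1, 2, 3 and 5 × 10⁶/mL over 48 hours. The lowest density that keeps both staining and viability will set the final order.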